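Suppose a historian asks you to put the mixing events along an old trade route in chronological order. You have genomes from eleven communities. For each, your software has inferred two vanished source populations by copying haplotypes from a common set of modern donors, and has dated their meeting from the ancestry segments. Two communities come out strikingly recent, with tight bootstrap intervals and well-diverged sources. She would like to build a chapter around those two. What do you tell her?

Tell her that the dates depend on the segments, and that you need to check those first. Divergent sources sound reassuring, yet across real populations their Fst can be practically uncorrelated with expected accuracy. The software sees the past through its donors. If each panel sits equally far from both sources, it has little to work with, and a bootstrap will not reveal the resulting bias.

First, give each segment to its likeliest ancestry, building partial genomes for sources a and b. Put aside any fit whose minor source is nearly empty, because its Fst means nothing.

Second, estimate Fst, which I'll call F, between the sources and from each source to each panel p. Use Weir–Cockerham with the sample counts at each site, since those vary along the genome. Total the numerators, total the denominators, and then divide.

Third, and this matters most, calculate the panel contrast:

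Rst = mean over p of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]).

Notice that an equidistant panel contributes zero.

Fourth, take the haploid ancestry probabilities X at G positions. Expected r² is approximately [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G]. For diploids, set X = X₁ + X₂ and add 2ΣX₁X₂ to the denominator.

Fifth, read the three numbers together. When accuracy and Rst are both low despite substantial Fst, suspect the panels. When accuracy is low but Rst is high, think of an old event or a very small contribution.

Now rank the eleven communities, since there is no accepted threshold. For those at the bottom, see whether one panel is closest to both sources, and date them by an independent method. Such fits can look much too young while appearing precise. Expected accuracy can flatter them too, so simulate admixture with the true sources removed from the donors.

Rst is only a modest indicator, and it has not been widely tested. Use it to decide which dates need confirming before she writes that chapter.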